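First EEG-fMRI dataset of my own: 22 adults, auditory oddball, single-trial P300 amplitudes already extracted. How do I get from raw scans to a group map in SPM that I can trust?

Use an event-related GLM with P300 amplitude as a parametric modulator, then take each person's modulator contrast into a one-sample t-test. Get one participant right before batching the rest.

- Convert to NIfTI and discard any non-steady-state volumes. Express onsets relative to the first retained volume, and check that every amplitude still matches its trial after EEG rejection.
- Realign and unwarp, with field maps if available, then correct slice timing. Coregister the T1 to the mean EPI, segment, normalise to MNI space and smooth by 6 to 8 mm. Inspect each registration.
- Fix motion exclusions beforehand, for example more than 20% of volumes above 0.5 mm framewise displacement.
- Model targets with zero duration and the canonical HRF, adding mean-centred amplitude as their modulator. Give errors and EEG-rejected targets separate regressors. Frequent, regularly spaced standards can stay in the implicit baseline.
- Include six motion parameters and spike regressors. Keep the 128 s high-pass filter, use AR(1), or FAST for subsecond TRs, and match the microtime onset to your reference slice.
- Overlay each first-level mask.nii on the anatomy and inspect the mean EPIs. EEG equipment, probably the cables, can darken a patch of cortex below SPM's cutoff of 80% of the global mean, leaving it untested. If excluded cortex still has signal, lower that threshold, add an explicit brain mask and refit, then check coverage and temporal signal-to-noise ratio there.
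- At group level, use voxelwise p < 0.001 with cluster FWE p < 0.05. SnPM with 5,000 permutations is a good alternative that makes fewer assumptions.

Check the plain target effect first. You should see temporoparietal cortex, anterior insula and anterior cingulate or pre-SMA. If those are absent, suspect the onsets. Also open the group mask.nii, since a voxel missing in one person is lost for everyone.

The P300 effect will be much weaker, and a null with 22 people is plausible. If you have regional predictions, specify them now for small-volume correction. To test whether amplitude explains anything beyond reaction time, run a second model with both modulators and orthogonalisation switched off, because SPM otherwise credits shared variance to the first.

Finally, check that amplitudes don't track head motion, and repeat the group test leaving out each participant to confirm that no one person drives it.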